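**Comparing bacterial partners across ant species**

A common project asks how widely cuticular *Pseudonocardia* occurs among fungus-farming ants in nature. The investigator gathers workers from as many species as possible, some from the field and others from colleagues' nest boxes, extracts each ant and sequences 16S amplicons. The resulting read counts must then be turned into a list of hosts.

Most people would begin by listing every species whose counts exceed the blanks. That guards against reagent contamination, but it cannot show where or when the ant got the bacterium. Months in a nest box can give workers cuticular Actinobacteria, even *Pseudonocardia*, that are missing in the wild. Although *Acromyrmex* keeps native strains, other genera need their own evidence. Moreover, several lineages carry almost indistinguishable *Pseudonocardia* in the gut instead, so a positive whole ant from the field is also ambiguous.

Build the list from field cuticles. Preserve foragers and newly emerged workers from several colonies as they are collected, dissect the propleural plates and guts, and sequence each directly. List a species as a host when its field cuticles are consistently positive. Score it absent when they are well sampled and negative, reporting captive positives as probably acquired. Leave it unknown if only captive or whole-ant data exist.

An absence applies only to the population and body site sampled. The evidence for acquisition is geographically narrow, so check your own colonies at collection and after rearing.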